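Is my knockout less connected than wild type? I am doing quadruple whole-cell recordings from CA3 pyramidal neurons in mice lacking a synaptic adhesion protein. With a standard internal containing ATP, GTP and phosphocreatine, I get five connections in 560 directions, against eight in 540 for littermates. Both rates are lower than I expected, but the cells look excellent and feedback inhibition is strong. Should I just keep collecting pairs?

Check your internal solution first, because more pairs will not remove a recording bias. ATP and GTP escaping from approaching pipettes may suppress pyramidal-to-pyramidal transmission while leaving recordings stable and inhibition intact. In rat CA3 this can hide most connections. You cannot assume that both genotypes would be affected equally.

Within each genotype, assign separate slices to your present solution or to one without ATP and GTP, and interleave them. Keep age, temperature, subregion and soma spacing matched. Budget around 500 directions per condition to tell 1% from 4%, and more for a subtle genotype effect. Use gentle pressure, avoid repeated approaches, and track rundown.

Calculate connected directions over tested directions, then the ratio between solutions, bootstrapping by mouse. If omitting nucleotides uncovers connections, compare genotypes under that condition. If the ratio is tightly bounded near one, this explanation becomes unlikely.

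Do not simply multiply your counts by a rat-derived factor. The evidence is thin, the mechanism is unsettled, and patching can yield much higher rates in mouse CA3, so your preparation needs its own test.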